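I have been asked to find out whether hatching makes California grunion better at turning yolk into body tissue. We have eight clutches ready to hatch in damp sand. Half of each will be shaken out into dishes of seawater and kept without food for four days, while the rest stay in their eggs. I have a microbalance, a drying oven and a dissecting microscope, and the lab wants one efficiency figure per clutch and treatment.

My calculation will credit all new tissue to yolk, so I need to know whether yolk is the only supply. It is for the embryos. The hatchlings, though, have working mouths, and clear seawater can still offer microbes, biofilm and debris. Above all, I must look inside the guts of both groups before I interpret their weights.

I will sample each clutch at the split, then take both groups together at 6, 12 and 24 hours and daily afterward. The early samples matter because a larva can lose its visible yolk and fill its gut within two days.

I will photograph every fish from below under the microscope, opening any belly I cannot see through. Remaining yolk, foreign gut contents and feces each get their own score, since rapid yolk use and swallowing can happen together. The unhatched siblings will show me what a gut looks like without access to food.

Only samples taken before foreign material appears can support a claim about yolk conversion. If that leaves too little time, I will try rinsed larvae, filtered seawater and frequent changes of dish, then inspect again.

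For each clutch and treatment, I will divide dry tissue gained by dry yolk lost, keeping gut contents out of both weights. Cleaning out the later fish will not rescue them, because digested food may already be tissue. If swallowed material supplies a fraction f of the gain, my figure is inflated by 1/(1 − f), so a fifth would put me 25% too high.

Finally, I will check whether any size advantage precedes the foreign material. If it only follows, or I cannot read the guts, I will report greater growth in seawater, with yolk use and incidental feeding both named as possible causes. These precautions rest on limited, qualitative evidence from frogs, so my photographs will have to show whether grunion swallow anything here.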